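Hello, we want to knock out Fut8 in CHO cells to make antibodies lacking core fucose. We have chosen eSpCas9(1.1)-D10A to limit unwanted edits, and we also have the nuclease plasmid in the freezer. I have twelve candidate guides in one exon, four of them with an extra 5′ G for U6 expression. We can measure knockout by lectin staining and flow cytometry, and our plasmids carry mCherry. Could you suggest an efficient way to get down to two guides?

Most people would try the twelve guides with the nuclease and combine the best two, perhaps discarding the longer spacers beforehand. That can throw away half of your best pair. A guide that cuts poorly with a high-specificity nuclease can work well with the matching nickase and a partner. This may be because D10A does not need RuvC cutting, or because the stronger guide compensates. Leave the nuclease in the freezer and begin with pairs.

1. Map every combination on opposite strands with PAMs facing outward and spacing up to about 100 bp. Include the four extended guides, and give each guide several partners where the exon allows.
2. Transfect each pair with eSpCas9(1.1)-D10A on three separate occasions. Add a non-targeting control and each guide alone, keeping total DNA equal. The single guides should give little knockout, so do not rank anything by them.
3. Read the mCherry-positive fraction around day 3 and the lectin-negative fraction around day 10.
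4. Score each well as (lectin-negative fraction − non-targeting background) / mCherry-positive fraction.
5. Order the pairs by score, calling them tied when replicate variation covers the gap. A guide leaves the list only when all its pairs are clearly outperformed.
6. Repeat the front-runners and sequence amplicons covering both nicks. Expect mostly deletions, which may bridge close nicks or sit at one of two distant ones. Take the best reproducible pair, using predicted hamster off-targets to separate equals.

If nothing works well, compare ordinary D10A or Sniper-D10A before designing new spacers, bearing in mind their lower specificity.

The support for this comes from plasmid work at a few targets in human cells, so I cannot say how much you will gain in CHO. Also note whether each extra G matches the genome. A fully matched extended spacer can pair well, but mismatched ones are less certain, and your screen will show whether they are usable.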